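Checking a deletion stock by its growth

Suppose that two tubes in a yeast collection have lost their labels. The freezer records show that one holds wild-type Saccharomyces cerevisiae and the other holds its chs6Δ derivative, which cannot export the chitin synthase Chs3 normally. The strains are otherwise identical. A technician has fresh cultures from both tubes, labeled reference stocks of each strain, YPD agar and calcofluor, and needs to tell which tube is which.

Most people would spot the cultures on YPD with 50 µg/mL calcofluor, and that is the right test. Adjust both unknowns and both references to the same density, make tenfold dilutions, and spot them on plates with and without dye. Incubate at 30°C for two to three days. Wild type is strongly inhibited by the dye, whereas chs6Δ grows well. The dye-free plate confirms that each culture is alive and was loaded evenly.

This medium does have a blind spot. When a second mutation restores only part of the chitin in an export-blocked strain, the cells can still look fully resistant. A search for such weak suppressors therefore calls for buffered synthetic complete plates as well, with chitin measurements to settle doubtful cases.

Neither tube here holds a strain of that kind. The only possibilities are wild type and the plain deletion, and YPD at this dose is adequate for so large a difference. Label the resistant culture chs6Δ and the sensitive culture wild type, once the references have behaved as expected.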